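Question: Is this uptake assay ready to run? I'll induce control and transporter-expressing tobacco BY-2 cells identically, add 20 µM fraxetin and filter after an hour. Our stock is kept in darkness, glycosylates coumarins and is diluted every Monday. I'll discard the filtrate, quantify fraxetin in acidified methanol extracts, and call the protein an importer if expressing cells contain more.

Best answer: You're estimating a total with a test for one of its forms, so anything that changes form will seem to vanish. Plankton counters face this when a symbiont that they identify by orange fluorescence turns up red, and its diatom hosts are recorded as vacant.

What vanishes from your count is glycosylated fraxetin, probably over half the dose in controls. An exporter can sharply reduce that store and still leave more free fraxetin inside, which your rule would label import.

So make two changes first: keep the filtrate, and count conjugates along with the parent in both fractions. Freeze everything straight after filtering. Use LC-MS with a glycoside standard, or assay before and after β-glucosidase digestion that you have shown to be complete. Express the results as moles per incubation and compare their sum with what you added. Call it import only if, at similar recovery, expressing cells retain a greater fraction of that sum than controls do.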